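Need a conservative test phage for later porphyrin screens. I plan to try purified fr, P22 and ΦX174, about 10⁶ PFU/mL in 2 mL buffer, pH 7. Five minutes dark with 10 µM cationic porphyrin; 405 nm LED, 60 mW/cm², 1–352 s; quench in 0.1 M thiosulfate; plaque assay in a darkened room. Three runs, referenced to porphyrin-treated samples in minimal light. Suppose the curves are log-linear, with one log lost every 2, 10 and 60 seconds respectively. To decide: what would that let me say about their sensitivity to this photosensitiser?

Your times correspond to 0.12, 0.6 and 3.6 J/cm² per log. If those numbers proved misleading, I would first suspect damage by the light itself, which your minimal-light reference cannot reveal. However, 405 nm light alone in clean buffer generally needs roughly tens to hundreds of J/cm² or more per log, and your longest exposure delivers only 21 J/cm². Any contribution should be small, and correcting ΦX174 for it would make that phage more resistant to the porphyrin still. A porphyrin-free 352-second sample would measure it.

The reference also hides dark inactivation, since it contains porphyrin too. That would mainly lower the starting titre, which you can compare with your input, and is unlikely to create sixfold and thirtyfold differences in light-dependent slopes.

You could say that, under these conditions, fr is about five times as sensitive as P22 and thirty times as sensitive as ΦX174, with three logs lost in about 6, 30 and 180 seconds respectively. ΦX174 is your conservative choice of the three. The curves alone would not tell you whether genome, capsid or porphyrin binding causes the difference, or guarantee the same order with a very different photosensitiser.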